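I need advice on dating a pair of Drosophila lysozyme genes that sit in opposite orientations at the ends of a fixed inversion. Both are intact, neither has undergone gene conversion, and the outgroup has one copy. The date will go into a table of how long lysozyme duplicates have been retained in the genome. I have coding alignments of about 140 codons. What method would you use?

**Reply:** Copies at breakpoints raise the question of which event their divergence records. An inversion can split an older tandem pair and leave a pattern resembling staggered breaks, even with a single-copy outgroup. Assigning the copies' age to the inversion then makes it too old.

That history is quite possible here, but your table asks for the age of the duplication. The copies started diverging at that moment, whether the inversion came with it or much later.

Use the standard clock. Estimate corrected synonymous divergence K, and calculate T = K/(2r), with r about 0.011 per site per million years. Enter T with its confidence interval as the pair's retention time.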